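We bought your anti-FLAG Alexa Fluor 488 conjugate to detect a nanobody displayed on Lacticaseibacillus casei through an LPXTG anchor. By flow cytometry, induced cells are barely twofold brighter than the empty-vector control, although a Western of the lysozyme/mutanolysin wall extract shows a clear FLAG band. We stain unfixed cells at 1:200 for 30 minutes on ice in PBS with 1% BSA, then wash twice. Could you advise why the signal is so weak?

The likeliest explanation is that the FLAG tag is buried in the cell wall. Your Western supports the fusion reaching the wall, but digestion also releases protein that an IgG cannot reach through intact peptidoglycan and polysaccharide. This is common with short spacers or a tag next to the anchor.

The quickest test is to treat washed cells with 1 mg/ml lysozyme for 5, 15 and 30 minutes at 37 °C in buffer containing 0.5 M sucrose, then stain. Treat the empty-vector cells identically and exclude damaged cells with propidium iodide. A specific increase points to masking. The lasting fix is to put FLAG just after the signal peptide cleavage site and add a spacer of roughly 100 to 200 residues between nanobody and anchor.

The next possibility is low display or proteolytic loss of exposed tags. Look for a small bright population hidden by the median, confirm that your band is full length, and blot concentrated medium for tagged fragments. If you find clipping, try a shorter induction of two to three hours at 25 to 30 °C. Check the wall extract for a cytoplasmic marker too, since lysis can make unexported protein appear wall bound. Poor export calls for a different signal peptide.

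Your staining conditions are reasonable, but may not be saturating. Compare 1:50, 1:100 and 1:200 for an hour at room temperature, using about ten million cells in 100 µl. It is easy to add too many bacteria, as 1 ml at an OD600 of 1 holds several hundred million. Beads coated with a FLAG-tagged protein will check the conjugate itself, and if those stain poorly, please send us the lot number.

If the signal remains modest, unconjugated anti-FLAG with a fluorescent secondary usually gives more. It is also worth staining with the nanobody's labelled antigen, because good binding would mean the display already works and you can avoid recloning.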